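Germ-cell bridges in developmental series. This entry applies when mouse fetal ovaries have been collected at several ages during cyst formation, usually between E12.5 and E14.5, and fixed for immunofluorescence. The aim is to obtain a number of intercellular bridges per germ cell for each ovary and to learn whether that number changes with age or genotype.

1. Stain for RacGAP, TEX14 and a germ-cell marker. TEX14 arrives gradually, so alone it misses around half of E12.5 bridges but only a tenth at E14.5, creating a false rise.
2. Keep z-steps at 0.5 µm or less, because bridges are only about 1 µm across.
3. Identify bridges from RacGAP with TEX14 out of view. This step matters most, because demanding both signals brings back the early undercount.
4. Confirm in three dimensions that each ring or bar joins two germ cells, because midbodies and remnants also carry RacGAP.
5. Grade TEX14 as absent, partial or complete. Treat partial as positive, because early labeling is patchy.
6. Report bridges per germ cell and the TEX14-positive fraction as separate results, so that abundance and maturation stay distinct. Measure both for every age and genotype, since the expected fractions have limited support.
7. Use membrane staining or electron microscopy for Tex14-null ovaries or those around E17.5, because cells there can stay joined without bridges.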